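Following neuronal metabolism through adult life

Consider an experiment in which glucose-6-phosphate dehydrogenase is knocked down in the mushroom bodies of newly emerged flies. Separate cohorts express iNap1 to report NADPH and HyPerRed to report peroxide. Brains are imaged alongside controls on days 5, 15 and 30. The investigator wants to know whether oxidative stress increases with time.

The important detail is that the sensors spend a month in cells with an impaired NADPH supply. Under such conditions they may go dark while equally old controls fade less, making stressed neurons appear low in peroxide. The evidence is sparse and the onset unknown, so every genotype needs testing at every age.

First, define background with sensorless brains. Oxidation should lower iNap1 excited at 405 nm and raise HyPerRed, so joint dimming suggests failure.

Next, test responsiveness, adapting conditions for permeabilized larval tissue. Give iNap1 samples 100 µM cumene hydroperoxide and then 40 µM NADPH. Give HyPerRed samples 600 µM peroxide and then 10 mM pyruvate. Check pH separately. Retain only ages at which all groups are visible and responsive, and tabulate dark brains by genotype as unmeasurable. Taking a ratio cannot recover a signal near background.

Finally, reserve flies for fixation on day 30. Stain for 4-hydroxynonenal and divide by N-cadherin staining within a defined region. This reports lipid damage independently of the sensors, although it gives neither metabolite's concentration.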